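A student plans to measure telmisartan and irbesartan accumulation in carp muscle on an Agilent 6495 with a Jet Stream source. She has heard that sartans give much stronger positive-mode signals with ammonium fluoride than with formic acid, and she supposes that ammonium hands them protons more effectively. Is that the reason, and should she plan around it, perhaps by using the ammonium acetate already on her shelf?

1. Is the effect real?

Yes. On one such instrument at least, most sartans give about tenfold more [M+H]+ signal with 1 mM ammonium fluoride than with 0.1% formic acid.

2. Does ammonium explain it?

It might, but the cause is unsettled. Fluoride could be helping, or simply leaving out formic acid could be enough. She therefore cannot count on ammonium acetate doing the same.

3. What should she use?

She should start with 1 mM ammonium fluoride, compare it with formic acid in spiked carp extract, and keep it if signal-to-noise improves for her limiting drug.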